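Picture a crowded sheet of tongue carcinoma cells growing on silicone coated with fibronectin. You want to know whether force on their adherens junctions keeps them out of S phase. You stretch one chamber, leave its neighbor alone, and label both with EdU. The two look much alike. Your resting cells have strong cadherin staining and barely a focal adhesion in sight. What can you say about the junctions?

You cannot say much yet. Even in such cells, stretch can switch on focal adhesion kinase, or FAK, pressing the accelerator while junctions press the brake. So inhibit FAK in both chambers, from two hours before stretching until labeling ends. Divide the stretched EdU fraction by the static one. Does the ratio fall below one? Then see whether α-catenin knockdown, with the inhibitor still present, returns it toward one while control knockdown does not. Labs get mixed results here, so check that stretch raises FAK phosphorylation in your cells and that your drug stops it.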